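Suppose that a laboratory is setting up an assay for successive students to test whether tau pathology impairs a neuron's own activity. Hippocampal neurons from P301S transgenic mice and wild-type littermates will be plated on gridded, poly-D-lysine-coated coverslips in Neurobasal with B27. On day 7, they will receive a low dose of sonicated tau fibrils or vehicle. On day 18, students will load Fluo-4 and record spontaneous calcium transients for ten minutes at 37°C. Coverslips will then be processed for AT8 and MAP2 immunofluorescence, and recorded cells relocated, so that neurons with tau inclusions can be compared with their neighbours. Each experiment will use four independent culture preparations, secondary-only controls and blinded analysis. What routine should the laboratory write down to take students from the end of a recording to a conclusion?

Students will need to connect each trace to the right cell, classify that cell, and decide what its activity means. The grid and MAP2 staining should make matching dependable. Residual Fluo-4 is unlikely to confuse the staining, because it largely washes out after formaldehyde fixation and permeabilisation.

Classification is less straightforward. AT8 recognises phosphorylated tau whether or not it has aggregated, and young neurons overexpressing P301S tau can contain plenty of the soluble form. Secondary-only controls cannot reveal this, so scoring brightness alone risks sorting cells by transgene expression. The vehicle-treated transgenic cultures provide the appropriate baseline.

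Would the inclusion-free neighbours actually sit at that baseline? The comparison assumes so, and it feels safe because the dose is low and inclusions are conspicuous. Logic says only that every cell met the seeds. It took experiments, so far few, to suggest that many neighbours can carry seed-induced diffuse or punctate AT8, which extraction removes. If they are impaired too, a real deficit could disappear. Findings vary between laboratories, so check locally.

Students should fix in 4% paraformaldehyde without detergent, then permeabilise, stain and relocate cells. Provided an initial comparison shows that AT8 separates seeded from vehicle-treated P301S cultures, they should score three classes: inclusions, early pathology above roughly the vehicle 95th percentile in soma or neurites, and apparently unaffected. Otherwise, they should score inclusions with MC1. They should then compare activity between classes and against vehicle-treated P301S neurons, since a deficit in negative neighbours could mean hidden pathology or a network effect.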